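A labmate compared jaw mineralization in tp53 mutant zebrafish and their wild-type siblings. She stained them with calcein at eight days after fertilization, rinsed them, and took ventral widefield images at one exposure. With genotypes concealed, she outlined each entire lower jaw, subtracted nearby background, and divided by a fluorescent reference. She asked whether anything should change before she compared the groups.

Her outlines can stay as they are. Whole-jaw measurements become misleading once zebrafish develop breeding tubercles, at about four weeks of age. The dead caps of these skin spikes take up calcein, go dark within a day when shed, and regain staining after 7–14 days. Loss of p53 also reduces tubercles, so older mutants could appear poorly mineralized for reasons unrelated to bone.

These fish were eight days old, however, and neither genotype has tubercles at that stage. There is no cap signal to exclude by masking or confocal sectioning.

She should proceed with F = (mean jaw − mean background) / mean fluorescent reference for each larva and compare genotypes as planned. The ordinary checks still apply: the images should be unsaturated, staining and rinsing should match between groups, and body length should be recorded, since slower development can delay ossification. If she used several clutches, the analysis should account for clutch. With those conditions met, she can read a difference as a difference in labeling of mineralized tissue.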